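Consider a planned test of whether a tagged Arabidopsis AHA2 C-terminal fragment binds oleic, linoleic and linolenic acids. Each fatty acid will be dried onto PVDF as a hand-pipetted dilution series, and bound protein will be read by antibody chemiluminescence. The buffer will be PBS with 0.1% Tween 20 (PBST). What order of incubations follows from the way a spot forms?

Most people would block first, which can leave spots faint, variable or missing. A spot requires protein to reach lipid retained on the membrane. Assume, as an unproven step, that early blocking covers or removes lipid. Either way, protein should arrive with the blocker. In practice this gives clearer, more repeatable spots, although its longer protein incubation may contribute. Therefore, place the dried membrane directly in fresh 3% BSA in PBST containing 1–5 µg/mL protein, rock for 1.5 hours at room temperature, wash and detect. Confirm new interactions by microscale thermophoresis.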